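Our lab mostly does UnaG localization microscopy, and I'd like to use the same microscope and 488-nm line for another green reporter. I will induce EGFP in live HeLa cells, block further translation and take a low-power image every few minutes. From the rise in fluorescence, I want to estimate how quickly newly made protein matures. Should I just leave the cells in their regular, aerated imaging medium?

You should. The reason to change medium for UnaG localization is that its fluorescence comes from bound bilirubin, which is photo-oxidized during imaging. Glucose oxidase and catalase remove oxygen and prolong the bright state, while added bilirubin lets the protein light up again. In that work, leaving the medium aerated loses photons.

Your reporter is EGFP, which builds its chromophore from its own amino acids in a reaction that requires oxygen. That reaction is part of the maturation you are timing. Scavenging would slow or stall it, so your curve would reflect the oxygen shortage. Bilirubin would contribute nothing to the signal, because EGFP does not use it. You are also measuring whole-cell intensity at low power, so you have no need to stretch out individual flashes.

Keep temperature and exposure settings constant, subtract the background and fit the rise in fluorescence after the translation block, as you normally would. Do the time course in your regular aerated medium, with neither the enzymes nor added bilirubin.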